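A gene editor would naturally assume that reporter protein lost after installing a stop codon reflects editing. Yet simply bringing a prime editor's nicking enzyme to the gene can reduce protein. A non-targeting control never brings it there, and so exaggerates efficiency.

A plant biologist may likewise credit an estradiol-induced transgene with calming a stress response, although estradiol can lower the markers in Arabidopsis lacking that transgene. Neither mechanism is known, but both controls remove more than the feature being tested.

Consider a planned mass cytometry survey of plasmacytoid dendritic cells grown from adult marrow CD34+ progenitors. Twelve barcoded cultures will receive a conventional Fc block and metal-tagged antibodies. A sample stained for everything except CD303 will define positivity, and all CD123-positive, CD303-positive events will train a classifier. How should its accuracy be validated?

The reference sample removes presence and function together, so effects of the first are assigned to the second. Antibody, like the editor, may register just by arriving. A classifier could then reproduce false labels perfectly and overcount.

In fluorescent staining of cord blood cultures, CD123-intermediate cells can bind CD303 antibody nonspecifically despite conventional blocking, probably through CD64. Marrow cultures and metal tags warrant checking, so validate the labels first. Compare the usual block with human IgG plus TruStain FcX, initially 2.5 µL each in 50 µL, for 15 minutes at room temperature, without washing before staining. False intermediate signal should collapse while CD123-high staining survives. Then train and test on CD123-high cells that retain CD303.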